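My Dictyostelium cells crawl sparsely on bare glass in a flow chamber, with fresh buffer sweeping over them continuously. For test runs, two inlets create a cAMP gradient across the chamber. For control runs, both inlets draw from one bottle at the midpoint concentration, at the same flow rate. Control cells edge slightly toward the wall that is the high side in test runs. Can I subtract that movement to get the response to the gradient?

Yes, subtract it. Doing so can hide real chemotaxis when a control retains a gradient, as might happen if a collagen gel adsorbs attractant and lowers its free concentration relative to the medium. Your cells sit on bare glass in constantly renewed solution from one bottle, so that cause is absent. Calculate mean velocity toward the high-side wall in each condition, using the same frame interval and time window. Then report v(test) − v(control), with a confidence interval across independent preparations. This corrects for directional bias shared by the two runs.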